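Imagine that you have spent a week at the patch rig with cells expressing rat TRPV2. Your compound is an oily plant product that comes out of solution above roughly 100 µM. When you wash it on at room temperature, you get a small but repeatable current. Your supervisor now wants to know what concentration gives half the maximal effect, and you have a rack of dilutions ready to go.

Most of us would give each dilution for a few seconds and fit the result. But you face two obstacles here, size and speed. Activating the channel once with heat makes later responses much larger. Cool back to room temperature, though, and those responses may still be growing minutes later, so your curve partly measures how long you waited. Simply warming an unprimed cell leaves the current small. So remember the pair: prime near 60 °C, then measure at 42 °C.

Here is how it goes. Leave out calcium, and put 5 mM EGTA in the bath and 10 mM in the pipette. Go whole-cell at 25 °C and clamp at −70 mV. With no compound present, heat once at 5 °C per second to about 60 °C, watching for a sharp inward current around 55 °C.

Now come down to 42 °C and stay there. From a holding potential of 0 mV, sweep from −100 to +100 mV at 0.4 V/s, once a second. When the baseline is steady, give 10, 30, 60 and 100 µM, moving on only when the current stops growing. Fill in extra points where it changes most. Change coverslips after every cell, because you have heated all the others too.

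Subtract that warm, primed baseline and fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. Treat −100 and +100 mV separately. Heat your vehicle and untransfected controls identically to catch drift and leak.

What you get is an apparent EC50 for primed channels at 42 °C, and it remains unresolved if the curve is still steep at the top. The evidence behind this recipe is narrow, so inspect your own plateaus. Do not assume that 2-APB can replace the heat, or that this works for human TRPV2, which responds poorly to heat.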